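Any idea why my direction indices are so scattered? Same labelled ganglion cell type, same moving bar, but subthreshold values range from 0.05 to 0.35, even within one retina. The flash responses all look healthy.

My first suspect is bar position relative to each receptive field, followed by noise in the index itself. Healthy flash responses rule out neither, and some of the spread may well be real.

1. The stimulus may be off centre. Receptive fields are often displaced from the soma, so a short bar or small aperture drives different directions unequally. Map the centre with small spots or flashed bars, use a bar that spans the field, and start and finish each sweep well outside it.

2. The index may be noisy. A 1 mV error on 5 mV responses can produce much of your range, and vector indices are biased upwards. Use eight interleaved directions with five to ten repeats. Remove spikes, subtract a local baseline, and calculate both peak and area from averaged traces.

3. Recording conditions may differ. Membrane potential and chloride loading change how effective inhibition is, while spikes clip the preferred response. Keep cells near the same voltage, perhaps −60 mV, and record at a fixed time after break-in. Allow the same adaptation period too, especially after searching with fluorescence.

4. The cells may really differ. Tuning can vary with retinal position and dendritic asymmetry, and many lines label more than one type. Fill the cells and note their location and stratification. Try half and double your speed as well, since different arbor sizes can shift the optimum.

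The quickest check needs no new recordings: plot each cell's index from odd trials against that from even trials. Poor agreement means noise. If they agree, plot the index against response amplitude, membrane potential and recording order. Then, in your next few cells, run the bar centred and displaced by 50 to 100 µm to see how much scatter you can create.

If the values survive all that, report the distribution as biological variation. A cell-attached tuning curve before break-in gives you a useful independent check on each cell.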